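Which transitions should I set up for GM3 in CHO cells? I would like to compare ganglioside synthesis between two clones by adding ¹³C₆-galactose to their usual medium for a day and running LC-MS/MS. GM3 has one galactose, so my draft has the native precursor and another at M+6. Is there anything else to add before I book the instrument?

Galactose tracer can label both hexoses of GM3, including its glucose. In human skin fibroblasts, that puts most labeled GM3 at M+12 even with 25 mM glucose around, leaving under a third at M+6. CHO proportions could be different, but another transition costs very little.

Don't cut glucose just to boost incorporation, as it may do the opposite in fibroblasts. Keep your planned medium, monitor the singly charged precursor at +6.02 and +12.04, and compare your clones using the sum of those two peaks.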